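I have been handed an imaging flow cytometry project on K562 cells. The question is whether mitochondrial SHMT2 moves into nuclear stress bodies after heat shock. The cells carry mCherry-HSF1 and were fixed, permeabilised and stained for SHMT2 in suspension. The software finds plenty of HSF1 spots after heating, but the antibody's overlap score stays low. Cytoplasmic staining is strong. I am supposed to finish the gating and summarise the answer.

Collecting thousands of cells won't help me if the antibody cannot see SHMT2 inside a stress body, because every image would share the same false negative. The cytoplasmic signal only vouches for the cytoplasm. I could stain HSF1 to show that antibodies get in, but SHMT2 might still have its epitopes covered. I don't know how common that is, so I need a tube in which I know the bodies hold SHMT2.

I'll express GFP-SHMT2 with its mitochondrial presequence removed and its epitopes intact, with and without the HSF1 marker. Those tubes get the same heat shock, fixation and SHMT2 antibody, with a far-red secondary for all samples. I'll keep dim GFP cells in the gate, check that diffuse fusion stains, and set acquisition separately for endogenous protein.

Then I'll mask green spots that coincide with HSF1 and calculate spot over nearby nucleoplasm, after background subtraction, for green and far-red. Matching enrichment lets me report no detectable endogenous enrichment. Green enrichment alone means my assay is blind. Without green stress bodies, I still can't interpret the negative.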